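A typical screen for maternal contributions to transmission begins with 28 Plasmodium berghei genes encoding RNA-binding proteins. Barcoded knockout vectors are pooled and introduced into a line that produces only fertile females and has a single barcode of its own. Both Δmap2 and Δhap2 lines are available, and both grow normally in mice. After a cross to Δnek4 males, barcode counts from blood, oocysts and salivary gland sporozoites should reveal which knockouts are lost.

Choose Δhap2, and pilot the cross through to glands. Normal blood growth does not show that a sterility mutation is neutral after fertilization. For each replicate and stage, divide background reads by background plus target reads. Two barcodes per mutant predict 50%. Expect Δmap2 to hold that value in blood but to fall and scatter widely in oocysts and sporozoites, making hits unreliable. Evidence for this preference is thin, so test Δhap2 too, and change lines if its share drops or varies much more in mosquitoes than in blood.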